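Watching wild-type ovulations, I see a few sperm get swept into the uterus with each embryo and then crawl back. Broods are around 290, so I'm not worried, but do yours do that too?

That's normal for wild-type C. elegans. Each embryo pushes some sperm out as it leaves the spermatheca, and they crawl back, guided by prostaglandin signals from the oocytes. A hermaphrodite makes only about 300 sperm, so broods of 290 tell you that nearly all of them are getting back and being used.

There's nothing to fix. Keep one of those recordings, if you're filming, as it makes a useful reference should a mutant ever show small broods with sperm stranded in the uterus.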